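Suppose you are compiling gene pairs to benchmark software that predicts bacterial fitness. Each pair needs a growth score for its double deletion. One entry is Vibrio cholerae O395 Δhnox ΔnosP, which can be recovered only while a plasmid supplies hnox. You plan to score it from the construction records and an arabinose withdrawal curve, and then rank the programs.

**What would a hurried score get wrong?** Entering "lethal" would reward false predictions. Once cured of its plasmid, this mutant grows almost like wild type.

**Why are the planned data insufficient?** Construction records show whether a strain can be made by one route, and arabinose withdrawal can leave residual protein. Neither measures a null.

**Where should the score come from?** Passage without kanamycin or arabinose, and replica plate for sensitive clones. Sequence before and after curing. Test the strain's unintended nadC deletion by restoring nadC and deleting it alone. Score the cured strain's growth against wild type without antibiotic or inducer.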